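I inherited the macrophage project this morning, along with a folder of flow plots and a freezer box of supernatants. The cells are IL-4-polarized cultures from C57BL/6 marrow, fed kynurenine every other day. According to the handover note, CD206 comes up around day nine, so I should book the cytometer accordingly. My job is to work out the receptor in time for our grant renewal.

Nine days makes me wonder what the cells are making. Macrophages convert kynurenine to quinolinate, so testing only the aryl hydrocarbon receptor could leave me chasing the wrong ligand. I'll first plate vehicle, kynurenine and matched quinolinate, each with or without UPF648 to inhibit kynurenine 3-monooxygenase, and check by mass spectrometry that quinolinate falls. If the drug silences kynurenine but spares quinolinate, I'll pursue NMDA receptors, Foxo1 and PPARγ, the likely route but untested here. If kynurenine still works despite that fall, I'll consider direct signaling or another branch.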